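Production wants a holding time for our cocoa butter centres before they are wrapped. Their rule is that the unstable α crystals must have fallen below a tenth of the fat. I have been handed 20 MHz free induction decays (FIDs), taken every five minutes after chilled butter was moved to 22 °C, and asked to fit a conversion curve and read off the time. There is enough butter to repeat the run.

The holding time depends on the tail of the α curve, which is where I could be fooled. Fitting one function per phase can label roughly a fifth of the signal α after it has gone, probably because the Gaussian takes up what one β/β′ sinc misses. My curve might never cross their limit.

I will repeat the run with 100 µs of FID followed by CPMG echoes covering the liquid decay, then fit amplitudes alone by non-negative least squares. For α, I will allow exp[−½(t/T)²] only at T = 11–13 µs. For β/β′, I will pool exp[−½(Bt)²]·sin(At)/(At), at A = 0.145–0.190 rad/µs, with exponentials of 17–45 µs. Further exponential grids will cover semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). B will be optimised on tempered butter and fixed, probably at 0.060–0.067 µs⁻¹.

Only then will I plot summed α amplitude over the total against time. The fractions are semi-quantitative and several points of false α can remain, so I will quote a range from replicate tubes and confirm the endpoint by diffraction.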